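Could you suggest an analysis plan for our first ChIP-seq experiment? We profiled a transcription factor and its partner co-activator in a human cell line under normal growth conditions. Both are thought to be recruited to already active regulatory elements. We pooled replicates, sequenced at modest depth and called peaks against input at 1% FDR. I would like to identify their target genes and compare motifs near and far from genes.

Your most useful move is to drop peaks outside open chromatin before naming any targets. Despite the FDR, they may account for a quarter or more of your calls. Most are distal and unlikely to validate, so keeping them creates false enhancers.

After standard artifact cleanup, download DNase-sensitive regions for your line or primary cells of its lineage. For both proteins, require each peak's highest 250 bp window to overlap one, and set the failures aside.

Verify that overlap is well above that of 1,000 size-matched random sets from input reads. Track losses within and beyond 500 bp of transcription starts. The failures should be short of motifs, active marks and partner binding.

The approach has had limited validation and loses some true sites, so run qPCR on two independent ChIPs. Use about twelve random regions each from passing peaks, failing peaks and open DNA without peaks. Only passing peaks should usually reach twofold over your negative controls.

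Then assign genes and search promoter and distal motifs separately. Abandon the filter if your factor proves to be a pioneer.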